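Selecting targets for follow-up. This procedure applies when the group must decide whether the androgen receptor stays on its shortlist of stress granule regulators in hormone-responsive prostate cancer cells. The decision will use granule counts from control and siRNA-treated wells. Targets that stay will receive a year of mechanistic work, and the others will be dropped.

A quick high-dose or late-endpoint assay could wrongly eliminate the receptor, because its knockdown delay in LNCaP cells disappears above about 100 µM arsenite and fades by 75 minutes.

1. Give enzalutamide for 24 hours, initially at 10 µM, then 20 µM arsenite, because together they induce granules under mild stress.
2. Run vehicle and single agents to verify that your line needs both.
3. Fix at 30, 60 and 75 minutes to capture any lag and recovery.
4. Repeat with an independent siRNA, since off-target effects remain possible.
5. Retain the receptor if both siRNAs delay assembly.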